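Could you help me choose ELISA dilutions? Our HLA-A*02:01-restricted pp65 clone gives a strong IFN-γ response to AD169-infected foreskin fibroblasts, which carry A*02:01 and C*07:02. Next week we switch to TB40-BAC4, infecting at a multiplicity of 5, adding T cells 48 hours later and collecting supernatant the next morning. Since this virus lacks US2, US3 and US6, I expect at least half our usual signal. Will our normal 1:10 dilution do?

Your AD169 signal probably arises because that strain delivers unusually abundant pp65, which is presented before immune evasion takes hold. TB40-BAC4 supplies less, and its remaining US11 appears sufficient to suppress presentation by A*02:01. With T cells first added at 48 hours, plan for IFN-γ that may be indistinguishable from uninfected wells, even if you pretreat the targets with IFN-γ.

1. Assay the TB40-BAC4 pp65 supernatants undiluted, since 1:10 could hide any small response. Reserve dilution series for positive controls.
2. Include uninfected, peptide-loaded and AD169-infected targets from the same fibroblast line.
3. Test the same infected cells with a C*07:02-restricted IE-1 clone, because that allotype largely resists US2 and US11. Strengthen this control with 300 U/mL IFN-γ for 72 hours before infection. Treat comparison targets alike, and wash before co-culture.
4. For each clone, calculate (infected − uninfected) / (peptide-loaded − uninfected).
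5. Read a pp65 value near zero, with a working peptide control and a positive HLA-C response, as pointing to poor presentation of that epitope. If both clones respond only to peptide, check infection by IE-1 staining.
6. If you need a pp65 signal, pilot earlier addition without assuming it will work. Clinical-like strains can elicit responses in other designs, including continuous co-culture with receptor-engineered T cells added at infection.

The evidence for this loss is narrow and results differ between labs, so check your system by varying timing, dose and effectors separately with one virus stock. The roles of pp65 supply and US11 are inferred, and you would need a matched virus lacking US11 before attributing a loss to that gene.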